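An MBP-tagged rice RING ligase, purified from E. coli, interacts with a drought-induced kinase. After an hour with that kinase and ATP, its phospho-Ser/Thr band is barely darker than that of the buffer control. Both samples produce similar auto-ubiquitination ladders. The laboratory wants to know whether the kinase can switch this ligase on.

Most people would compare the ladders and answer no. However, total phosphate equals what bacterial kinases added during expression plus what the rice kinase added afterward. If the first term already supports activity, the second changes little.

That first term is unpredictable, so remove it. Treat with lambda phosphatase, repurify, and then add kinase and ATP to a portion. Compare phospho-signal per MBP signal and ladders from equal amounts of untreated, mock-treated, stripped and rephosphorylated ligase. If both readouts fall and then recover, phosphorylation probably activates the ligase. A fall alone could reflect damage.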